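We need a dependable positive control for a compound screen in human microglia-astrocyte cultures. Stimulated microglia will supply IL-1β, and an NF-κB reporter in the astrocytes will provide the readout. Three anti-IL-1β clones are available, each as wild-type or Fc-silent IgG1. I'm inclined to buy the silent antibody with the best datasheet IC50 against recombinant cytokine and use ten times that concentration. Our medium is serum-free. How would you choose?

Hold off on the bulk order, because microglia carry Fcγ receptors and the datasheet assay leaves them out. For IL-23 made by CD64-positive THP-1 cells, silenced antibodies are roughly 5 to 20 times less potent than wild type in co-culture, although they are equal against premixed cytokine. Should anything similar apply to microglial IL-1β, your control could inhibit only partly and narrow the screening window.

Buy small amounts of all three pairs. Titrate them in the full culture and, separately, premixed with microglia-conditioned medium on the same reporter astrocytes. Keep partners on one plate, with isotype, unstimulated and antibody-free wells. Use your screening medium and a range broad enough to show both plateaus. Simply switching to wild type would not settle the dose, since it too may depart from its soluble IC50.

Compare the partners' IC50s within each assay. If they agree, the soluble ranking will serve. If they differ only with microglia present, buy the clone and Fc format that perform best there, and dose it on its co-culture plateau of maximal inhibition.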